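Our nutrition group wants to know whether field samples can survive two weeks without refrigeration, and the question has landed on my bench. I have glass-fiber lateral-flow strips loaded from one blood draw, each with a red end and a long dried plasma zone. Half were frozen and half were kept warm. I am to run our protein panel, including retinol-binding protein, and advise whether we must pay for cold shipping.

My cuts could fake a storage loss or hide one. Protein yield per area can be nearly doubled within 5 mm of the red cells, then tapers slowly. I will drop that band and extract the whole 5 to 20 mm stretch in both groups. Since that window is only lightly tested, I will check it by sectioning spare strips.

For offsets shared across proteins, I will multiply responses by mean total protein over that strip's total, within each storage group. I will compare raw values too, because normalizing across groups could conceal general loss.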